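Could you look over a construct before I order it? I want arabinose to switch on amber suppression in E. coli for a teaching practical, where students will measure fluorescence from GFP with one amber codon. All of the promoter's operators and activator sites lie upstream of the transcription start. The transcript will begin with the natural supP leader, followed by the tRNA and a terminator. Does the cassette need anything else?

Order it as drawn. The arrangement to watch for is an operator that is transcribed and joined to the tRNA's 5′ end. That can abolish suppression in E. coli, and it calls for a hammerhead ribozyme cutting just before the tRNA. Your regulatory sites all precede the transcription start, so none enters the RNA. With its natural leader, your transcript is an ordinary tRNA precursor for RNase P to trim. Leave out the ribozyme, and have the students compare fluorescence per optical density with and without arabinose, alongside a no-suppressor control.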